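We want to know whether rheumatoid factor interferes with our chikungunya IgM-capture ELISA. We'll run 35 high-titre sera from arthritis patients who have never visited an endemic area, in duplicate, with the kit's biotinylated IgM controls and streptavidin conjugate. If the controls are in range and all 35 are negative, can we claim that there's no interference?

Your claim would rest on an absence of signal, certified by controls that take a shortcut through the assay. A test broken in the bypassed section responds to nothing, and so looks perfectly specific.

Biotinylated IgM binds the plate and conjugate without needing antigen or detection antibody. Yet rheumatoid factor could interfere precisely by binding the detection antibody. If that reagent had failed, both interference and true positives would vanish, and you might clear a kit that misbehaves when it is working.

These negatives count only if the same run detects real chikungunya IgM, which the kit's controls cannot establish. Add an independently confirmed, weak but consistently positive serum, along with an ordinary negative serum. A strong positive could conceal partly weakened reagents. If the weak serum doesn't read positive, discard the run and repeat all 35 with a lot that detects it.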